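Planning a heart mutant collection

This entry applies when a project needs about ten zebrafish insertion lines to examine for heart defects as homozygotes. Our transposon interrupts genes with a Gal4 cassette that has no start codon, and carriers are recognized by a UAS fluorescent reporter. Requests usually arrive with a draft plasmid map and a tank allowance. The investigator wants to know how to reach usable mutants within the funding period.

Fluorescent carriers arise when Gal4 fuses in frame to a host protein and remains active enough to light the reporter. Invisible insertions never reach phenotyping.

1. Specify Gal4-VP16. The seemingly safer Gal4-FF can deliver no lines at all, probably because scarce fusions activate too weakly. Overt toxicity has not been evident with Gal4-VP16 fusions.
2. Benchmark any substitute against Gal4-VP16, because this advice rests on one backbone. Inject about 25 pg of plasmid with and without 25 pg of transposase mRNA, and image identically at three days. Controls should be dark. Redesign a dimmer vector now, while doing so costs no generation time.
3. Rear the brightest 20–30%. Allow roughly 70 founders for ten lines, and considerably more if all must express in the heart. Correct the estimate as crosses come in.
4. Mate founders to a differently colored UAS tester, because enhancer traps are common and light only the vector's reporter.
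5. Use inverse PCR or 5′ RACE to identify the gene, and confirm an in-frame fusion linked to fluorescence.
6. Quantify wild-type transcript in homozygotes. Up to about a third may remain, so a normal heart does not prove the gene dispensable.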